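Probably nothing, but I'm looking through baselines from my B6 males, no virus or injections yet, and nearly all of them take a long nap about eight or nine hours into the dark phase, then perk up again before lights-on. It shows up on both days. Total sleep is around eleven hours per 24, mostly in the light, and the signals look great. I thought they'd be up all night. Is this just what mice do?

Yes, that's normal. C57BL/6 mice are well known for a siesta in the second half of the dark phase, often around ZT20 to 22, followed by another burst of activity before lights-on. Eleven hours of sleep, mostly in the light, is also what you'd expect. Mice aren't continuously awake at night, and typically sleep for roughly a quarter to a third of it.

With clean signals and the same pattern on both days, I'd accept these baselines and carry on. Plot wake, NREM and REM in one- or two-hour bins, since twelve-hour totals hide the nap, and average the two days so that each mouse has its own reference.

Do keep it in mind when choosing injection times. If you expect a manipulation to increase sleep, the early dark phase gives you the most room to see it, whereas wake promotion is easiest to detect early in the light phase. Give vehicle and treatment at the same zeitgeber time, and keep feeding and wheel access constant, because both can change the siesta.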